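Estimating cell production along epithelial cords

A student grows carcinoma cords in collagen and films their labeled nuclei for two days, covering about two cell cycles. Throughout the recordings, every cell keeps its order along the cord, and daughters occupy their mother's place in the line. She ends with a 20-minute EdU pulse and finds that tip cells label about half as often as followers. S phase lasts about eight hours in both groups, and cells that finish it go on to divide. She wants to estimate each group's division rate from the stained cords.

The natural first move is to treat the EdU fraction as proportional to the division rate, and here that is correct.

This reading fails when cells replicate in one position and divide in another. In some invading strands, followers overtake their neighbors during G2, so EdU understates division at the tip. Evidence for that behavior varies between labs, and the way to check a culture is to track its cells. This student's recordings already show that order is preserved. A follower that copies its DNA also divides as a follower, so the ordinary calculation applies.

1. Begin with how labeled cells arise. Let a group contain N cells, with J entering S each hour. If S lasts T hours and conditions are roughly steady, about J × T cells are in S at any moment.

2. Relate this to the stain. A pulse much shorter than T labels essentially those cells, giving a labeled fraction f ≈ JT/N.

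3. Follow them to mitosis. They all go on to divide, and none passes a neighbor on the way, so the group produces about J divisions per hour. Its rate per cell is therefore k = J/N ≈ f/T.

4. Count labeled and total nuclei separately for tips and followers, and divide each fraction by eight hours. A fraction of 0.16, for example, would correspond to about 0.02 divisions per cell-hour. Treat absolute rates as approximate, because growing populations contain extra young cells.

5. Compare the groups. Since T is shared, it cancels, leaving k(tip)/k(follower) ≈ f(tip)/f(follower). For total cell production, multiply each rate by the number of cells in that group.

6. Estimate uncertainty across independent gels, including many cords in each because a cord contributes only one tip.

She can report that tip cells divide roughly half as often as followers, using the measurements she already has.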